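Mix lysine hydrochloride with the cross-linker glutaraldehyde, and the solution develops colour as they react. Add more lysine and the colour comes faster. Add a large excess, though, and it slows again, probably because of the salt that comes along. Whenever pushing a step also brings in something that hinders it, the best setting can lie in the middle.

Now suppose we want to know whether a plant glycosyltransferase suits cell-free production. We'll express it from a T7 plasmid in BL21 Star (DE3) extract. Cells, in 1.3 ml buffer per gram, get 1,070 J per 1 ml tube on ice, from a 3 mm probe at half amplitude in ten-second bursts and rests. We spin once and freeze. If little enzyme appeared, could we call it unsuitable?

Notice that we chose one vigorous setting, and vigour can cost more than it gains. Sonication is our lysine. Our salt may be nucleic acids and debris released by harsh lysis, although that is untested. This dose weakens the extract, so we might blame the enzyme for our own preparation.

Here is something lysine couldn't tell you: part of the loss can be reversed. Incubate the clarified extract for an hour at 37°C, then repeat the spin, 12,000 × g for ten minutes in the cold. This run-off is dispensable for BL21 Star at about 540 J/ml, but helps at double that, T7 promoter notwithstanding. So before rejecting the enzyme, measure its soluble yield at both energies, each with and without run-off.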